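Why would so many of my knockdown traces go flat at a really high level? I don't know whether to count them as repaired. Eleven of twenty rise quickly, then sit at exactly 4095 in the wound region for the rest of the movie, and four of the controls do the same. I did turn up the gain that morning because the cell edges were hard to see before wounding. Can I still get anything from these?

Those traces are saturated. 4095 is the maximum of a 12-bit image, and the higher gain almost certainly pushed the signal past it. Don't count them as repaired or as failed on that basis, because a cell that resealed above the ceiling looks the same as one that kept filling. Don't drop them either, since that removes your brightest responders, mostly from the knockdown.

You can still get something. In the raw movies, measure a region farther from the wound, at the same size and distance in every cell, checking that no individual pixels clip. Whether that signal levels off or keeps climbing gives you an indication of resealing. You can also compare the initial slope, if you have several frames before any pixels saturate, and the time to saturation, treating cells that never get there as censored.

Eleven of twenty against four controls suggests greater dye entry in the knockdown, provided the group sizes were similar and both were imaged at the same gain. Check the metadata, and analyze anything recorded before the change separately. Faster entry can also mean a larger wound, so treat this session as supporting evidence. No normalization will recover the clipped values, and if the distant regions saturate too, the resealing question needs a repeat.

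Next time, set the gain on the brightest case you expect, such as a cell wounded without calcium, so that its brightest pixels finish around 2500 to 3000. Check with the saturation indicator, then keep the settings fixed for every group. To find the cell edges, use transmitted light or turn up the display contrast, which leaves the recorded values untouched.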